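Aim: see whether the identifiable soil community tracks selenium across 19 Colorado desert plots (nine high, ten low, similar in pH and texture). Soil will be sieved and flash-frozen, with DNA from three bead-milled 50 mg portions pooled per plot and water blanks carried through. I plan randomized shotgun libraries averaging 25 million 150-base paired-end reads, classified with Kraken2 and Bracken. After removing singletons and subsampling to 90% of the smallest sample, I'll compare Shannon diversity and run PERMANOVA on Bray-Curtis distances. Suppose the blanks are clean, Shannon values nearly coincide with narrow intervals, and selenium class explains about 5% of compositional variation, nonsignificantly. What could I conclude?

Kraken2 can only classify reads that resemble its reference genomes, and in desert soil most reads may go unassigned. That would matter for a claim about every organism present. My question concerns the identifiable community, however, and all plots go through the same database. Even if only a tenth of the reads were classified, I would have roughly 2.5 million in an average plot, which is ample for comparing all but the rare taxa.

The 5% figure needs a baseline. With two groups and 19 plots, randomly assigned labels explain on average 1/18 of the variation, or about 5.6%. Selenium class therefore does no better than an arbitrary split, and there is no hint of a trend that narrowly missed significance. The nearly identical Shannon values add a separate point, because their narrow intervals exclude a large difference in diversity.

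The design supports taking this at face value. The groups are similar in pH and texture, pooling reduces the patchiness of small soil portions, randomization guards against batch effects, and the clean blanks argue against reagent DNA making the samples look alike.

I could conclude that the identifiable community does not detectably track selenium class across these plots. Its Shannon diversity is essentially the same in high- and low-selenium soil, and its overall composition differs no more than expected by chance, although nine plots against ten could miss a subtle shift.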